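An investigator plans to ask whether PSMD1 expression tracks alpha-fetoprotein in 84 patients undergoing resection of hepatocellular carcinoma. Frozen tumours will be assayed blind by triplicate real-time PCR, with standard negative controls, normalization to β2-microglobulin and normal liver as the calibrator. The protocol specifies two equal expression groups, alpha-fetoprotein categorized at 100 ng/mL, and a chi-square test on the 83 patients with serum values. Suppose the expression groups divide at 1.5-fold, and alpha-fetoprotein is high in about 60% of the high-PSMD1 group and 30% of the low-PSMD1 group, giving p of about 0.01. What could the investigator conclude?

If this result proved wrong despite clean controls, where would I look? Triplicates and blanks cannot reveal a shifting reference gene. β2-microglobulin varies with inflammation and immune escape, so lower levels in high-AFP tumours could inflate apparent PSMD1. To explain the whole association, though, it would need a systematic difference between AFP groups of very roughly 1.5-fold, assuming a typical spread of expression. That is possible, but nothing here points to it, and variation unrelated to AFP would tend to weaken the association. The normal liver calibrator divides every value by the same number and cannot change the grouping.

I also wonder whether the 100 ng/mL threshold could manufacture the finding. That would be a serious concern if several cutoffs had been tried, but this one was specified beforehand, as was the median split. AFP spans orders of magnitude, so relatively few patients should lie near the boundary. Another cutoff might change the p value, but dichotomizing generally costs power without creating an association.

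I would conclude that higher tumour PSMD1 mRNA, normalized to β2-microglobulin, is associated with AFP above 100 ng/mL in these resected patients. High AFP is about twice as frequent in the high-expression group, an odds ratio of about 3.5. This does not show that PSMD1 regulates AFP, or that the link is independent of tumour size or differentiation.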